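Methylglyoxal shortens the D-period that collagen fibril strain is measured from

When comparing collagen fibril stretch by small-angle X-ray scattering, it is natural to calculate strain as (D − D₀)/D₀, where D₀ is each sample's period at a common pre-stress. One would expect that pre-stress to give every group the same starting period. Methylglyoxal, however, shortens D₀ itself. In hydrated rat-tail tendon fascicles at 1.5 MPa, treatment with 30 mM methylglyoxal leaves D₀ roughly 1 nm shorter than in buffer-only controls after 6 hours, and nearly 2 nm shorter after 24 hours. How it does this is unknown.

A fibril that starts shorter shows more strain on reaching the same period, and a 2 nm shift adds about three percentage points. Strain alone therefore cannot distinguish starting shorter from reaching a longer period, and neither can D − D₀.

The untreated period extends only 2–3 nm before the tissue yields, and treated fibrils reach about two percentage points more strain. Much of that extra strain may be recovery of the initial shortening, though this isn't established, and the shorter period could be a true new rest length that makes the extra strain real extensibility. Equal D does not mean equal load: near 68 nm, fascicles treated for 6 hours hold about twice the stress of controls after relaxation.

For stiffness, it works to plot fibril stress against absolute D and take the maximum slope in MPa/nm. Estimate fibril stress as tissue stress divided by fibril area fraction, about 0.74 in rat-tail tendon. The usual strain-based fibril modulus also remains suitable, because the shift is under 3% of D₀. Neither measure changes detectably with this treatment, although whole-fascicle modulus rises by about a third.

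The shortening is known for rat-tail tendon treated in vitro, far above physiological methylglyoxal levels. It isn't established at other pre-stresses, with other sugars or cross-linkers, or in aged, diabetic or other tissues, so don't assume that D₀ either shifts or stays fixed there.

Before normalising, use the first scattering frame of each run to compare D₀ between groups at the same pre-stress and hydration. Ordinary strain is adequate if the difference is within measurement precision or small against your controls' extension to yield.

For a larger shift, the first thing to try is comparing absolute D at tissue yield, defined by a 0.2% strain offset. With Δ meaning treated minus control, Δextension = ΔD_yield − ΔD₀. Report both terms alongside strain and stress, and claim that treated fibrils reach a longer period only if their absolute D is longer.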